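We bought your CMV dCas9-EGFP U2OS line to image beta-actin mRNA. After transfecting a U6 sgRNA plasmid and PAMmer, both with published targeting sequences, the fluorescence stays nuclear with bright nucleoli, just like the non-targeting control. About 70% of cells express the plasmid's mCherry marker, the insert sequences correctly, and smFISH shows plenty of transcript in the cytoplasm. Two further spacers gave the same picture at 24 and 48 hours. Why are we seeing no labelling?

My best bet is too little guide for the amount of dCas9-EGFP. CMV can drive far more protein than one U6 cassette can load, and unloaded dCas9 collects in nucleoli, so even beta-actin can show no labelling. With three spacers failing, good transfection and plenty of transcript, I'd stop changing spacers.

Put three to six complete cassettes on your mCherry plasmid, each with its own U6 promoter, the same spacer, scaffold and terminator. Use Gibson assembly with unique linkers, grow it in a recombination-deficient strain and confirm the copy number. The best number isn't settled, so compare one, three and six at 24 hours, with PAMmer and copy-matched non-targeting controls. Nucleoli should fade as cytoplasmic signal rises.

While you clone, try sorting the dimmest 10 to 20% of GFP-positive cells and increasing the sgRNA plasmid dose. Tet-On dCas9 is a longer-term way to lower background. Check the scaffold too, since the original version contains a run of Ts that can terminate U6 transcription early. The optimised F+E scaffold avoids this, but one copy may still be too little.

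The next suspect is the PAMmer, because mCherry only reports plasmid delivery. Confirm that it is the published mixed 2′-O-methyl/DNA design, as plain DNA degrades quickly and can trigger RNase H cleavage of the target. Each spacer also needs its own matching PAMmer. Deliver it separately with RNAiMAX, trying roughly 10 to 50 nM, and use a dye-labelled version to check uptake.

A quick check is to transfect a telomere sgRNA in the same backbone, which needs no PAMmer and should give clear nuclear spots in U2OS. Spots only in dim cells point to excess protein. Spots across the brightness range show that loading works, though there may still be too little guide for mRNA imaging. No spots suggests a problem with guide expression or the fusion itself, in which case send us the images and lot number so we can check the line.

Even when it works, this method gives a diffuse cytoplasmic increase rather than single-molecule spots. Measure the background-subtracted cytoplasmic to nuclear ratio in about 100 mCherry-positive cells per condition, matched for GFP brightness, as a modest shift is easy to miss by eye.

If the ratio won't move with six cassettes and good PAMmer uptake, try low-expression dPspCas13b with pooled guides in parental U2OS. For individual beta-actin transcripts, MS2 tagging is the more dependable choice.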